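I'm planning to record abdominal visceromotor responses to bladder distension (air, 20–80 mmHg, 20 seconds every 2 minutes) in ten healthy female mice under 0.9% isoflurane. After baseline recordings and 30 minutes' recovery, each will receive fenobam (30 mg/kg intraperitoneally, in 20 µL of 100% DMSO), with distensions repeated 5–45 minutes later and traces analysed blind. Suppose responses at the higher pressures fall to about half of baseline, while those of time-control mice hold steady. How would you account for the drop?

I'll start with what each mouse receives. At roughly 20 g, it gets 0.6 mg of fenobam and 22 mg of DMSO, or about 1.1 g/kg of solvent. Could that solvent halve the reflex? DMSO can impair nerve conduction at local concentrations of several percent, but 20 µL spread through roughly 12 mL of body water is under 0.2%. It disperses quickly, and marked systemic analgesia or sedation generally takes several grams per kilogram. Brief peritoneal irritation could disturb the first few traces, but I wouldn't expect a sustained halving. Uninjected time controls wouldn't test this, so I'd give them the same 20 µL of DMSO.

Next I wonder whether the drug is present when needed. At about 30 mg/mL, some fenobam may precipitate on meeting peritoneal fluid. Still, this is an established active dose in mice, with brain entry within minutes and clearance over roughly an hour, which suits a 5–45 minute window. Seven pressures in 10 mmHg steps would take about 14 minutes per series, so there is time to capture the effect, even if it is easing by the end.

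Could the reflex itself run down through fatigue, cooling or accumulating anaesthetic? That would have to remove half the response in treated mice while sparing time controls on the same schedule, so I can set it aside.

I would attribute the drop to fenobam's negative allosteric modulation of mGluR5, which reduces transmission in the pathway linking noxious bladder distension to abdominal contraction. The effect shows best at high pressures, where nociceptive drive is strongest. This supports a role for mGluR5 in bladder nociception even without inflammation, although systemic dosing can't tell me whether the relevant receptors are peripheral, spinal or in the brain.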